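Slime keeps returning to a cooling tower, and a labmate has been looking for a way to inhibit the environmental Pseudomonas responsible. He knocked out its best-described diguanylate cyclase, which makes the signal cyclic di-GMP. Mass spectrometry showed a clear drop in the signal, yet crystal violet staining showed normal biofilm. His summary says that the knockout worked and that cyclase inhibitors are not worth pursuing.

The summary goes too far, because he tested only one cyclase. Another copy could control biofilm while barely contributing to the total signal.

He should find every cyclase by protein similarity, disrupt each, and score signal and biofilm separately. Above all, he should assay biofilm even in mutants whose signal looks normal. If no single loss matters, he should combine deletions before rejecting the family. Published experience with such hidden copies is mixed, so he should check any hit in this isolate by restoring the gene.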